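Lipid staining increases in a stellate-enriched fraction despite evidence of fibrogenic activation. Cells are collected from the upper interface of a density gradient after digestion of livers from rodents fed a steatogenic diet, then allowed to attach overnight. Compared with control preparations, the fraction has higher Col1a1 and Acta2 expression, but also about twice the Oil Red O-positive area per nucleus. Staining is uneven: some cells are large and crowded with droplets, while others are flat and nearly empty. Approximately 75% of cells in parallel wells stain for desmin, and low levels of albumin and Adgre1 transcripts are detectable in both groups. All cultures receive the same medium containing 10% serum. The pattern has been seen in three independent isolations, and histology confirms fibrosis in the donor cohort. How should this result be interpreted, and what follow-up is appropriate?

This does not yet show that activated stellate cells store more lipid. The fraction is probably mixed, with flat, lipid-poor cells supplying the Col1a1 and Acta2.

The large cells may well be stellate too, because fibrosis does not always mean droplet loss. Fatty, fibrotic mouse livers can yield hypertrophied, droplet-rich cells that appear to be stellate, though they share markers such as CD68 with macrophages. Their droplets autofluoresce green (488 nm excitation) as well as blue (405 nm), whereas quiescent cells fluoresce only blue.

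Steatosis also makes fatty hepatocytes and lipid-laden macrophages buoyant enough to reach the upper interface. With a quarter of cells desmin-negative, a few large contaminants could double the Oil Red O area. Low albumin and Adgre1 do not exclude this, since similar numbers of contaminants could each carry much more fat, and recruited macrophages can express little Adgre1.

Finally, activated cells may really accumulate triglyceride while losing retinoids, either in vivo or from fat released during digestion. Oil Red O cannot distinguish these stores.

Check unstained cells first, since green autofluorescence would confound BODIPY 493/503. Then combine a red lipid dye with desmin and either CD45, F4/80 (in mice), HNF4α or α-SMA in parallel wells, with unstained controls for every channel. Fix in 4% paraformaldehyde for 10 to 15 minutes and permeabilize with about 0.05% saponin, avoiding alcohols, which extract lipid. Measure lipid per cell in a few hundred cells per animal, treating animals as replicates, and compare fresh cytospins with overnight cultures to detect uptake after isolation.

If the excess lies in macrophages or hepatocytes, sort for violet-excited retinoid fluorescence while excluding CD45-positive and CD31-positive cells, and inspect very large cells before excluding them. If it lies in desmin-positive, CD45-negative cells, sort the green and blue-only populations and compare Col1a1 and Acta2. If α-SMA-positive cells are already loaded at isolation, measure triglycerides and retinyl esters in purified cells.

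Both flotation and retinoid sorting miss the most activated cells, so check the denser fraction too, and confirm your conclusion by staining donor sections for desmin, α-SMA and PLIN2.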